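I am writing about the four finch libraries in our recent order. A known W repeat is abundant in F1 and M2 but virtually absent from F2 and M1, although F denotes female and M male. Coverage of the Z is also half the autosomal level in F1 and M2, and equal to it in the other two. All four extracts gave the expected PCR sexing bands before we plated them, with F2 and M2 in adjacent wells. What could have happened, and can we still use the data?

Most likely F2 and M2 were swapped, and the data should be usable once you confirm it. Female finches are ZW, so the W repeat and halved Z coverage both identify M2 as female, while F2 looks male. Given the correct PCR results and adjacent wells, plating is the likeliest point, although an index or sample sheet mix-up would look identical.

I would check these in order:

- Compare the plate map, index assignments and sample sheet, since a clerical error may only need correcting and demultiplexing again.
- Look for mixing. Clean libraries should have autosomal heterozygous sites near 50% allele balance, and the true female should have almost no heterozygosity on the Z outside the pseudoautosomal region. Your coverage results already argue against substantial contamination.
- Genotype the original extracts at a few SNPs that distinguish the four libraries. This establishes individual identity, which sex alone cannot. Repeating the sexing PCR on leftover plated DNA can also show whether the swap preceded library preparation.

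If these agree, relabel the two libraries, keep the original files and document the correction. There is no need to resequence. For a simple comparison of sexes, you can proceed provisionally now. If a library proves mixed, or individual identity matters and remains uncertain, remake it from the original extract.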